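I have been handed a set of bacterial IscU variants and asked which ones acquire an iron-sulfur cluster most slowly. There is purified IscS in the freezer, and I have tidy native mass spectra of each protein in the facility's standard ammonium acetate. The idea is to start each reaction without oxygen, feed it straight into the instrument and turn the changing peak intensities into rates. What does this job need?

These traces arise from catalysis inside the syringe, so my spray buffer helps set the rate. Acetate inhibits IscS, and sluggish sulfur delivery could make different variants look alike. I will therefore use 200 mM ammonium formate at pH 8.0.

Since even formate slows assembly, I first need matched anaerobic reactions in formate and Tris/NaCl, watched at 456 nm. Dividing the initial formate slope by the Tris slope tells me how much activity I keep. I will trust the MS ranking once both buffers agree on it, without calling the rates physiological.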